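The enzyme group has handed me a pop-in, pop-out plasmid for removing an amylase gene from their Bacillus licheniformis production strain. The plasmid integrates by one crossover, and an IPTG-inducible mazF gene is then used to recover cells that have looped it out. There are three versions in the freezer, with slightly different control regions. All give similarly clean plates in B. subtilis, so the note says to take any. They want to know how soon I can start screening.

All three versions were judged equivalent in B. subtilis only. A tie there can't rank them in B. licheniformis, where mazF must again stay quiet without inducer and stop growth with it. In streptococcal cassettes, a single repressor substitution can be invisible in one species and abolish selection in its relative. Those numbers don't predict this plasmid's behavior, so I need my own.

I'll sequence lacI, the promoter, the ribosome binding site and mazF in each version, and check the host for a matching antitoxin. Next I'll integrate all three separately at the amylase locus. I'll plate dilutions of several integrants with and without IPTG, keeping the plasmid's antibiotic in both so that loop-outs don't count as escapes.

Dividing CFU/mL without IPTG by CFU/mL with it gives R. I'm looking for 1,000 or better and normal uninduced growth. If all sit near one, I'll try other variants and another site.

Only then will I screen, without antibiotic. With loop-out frequency f, roughly f/(f + 1/R) of survivors will have lost the plasmid. Some will be wild type again, so I'll confirm the deletion by PCR and sequencing.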